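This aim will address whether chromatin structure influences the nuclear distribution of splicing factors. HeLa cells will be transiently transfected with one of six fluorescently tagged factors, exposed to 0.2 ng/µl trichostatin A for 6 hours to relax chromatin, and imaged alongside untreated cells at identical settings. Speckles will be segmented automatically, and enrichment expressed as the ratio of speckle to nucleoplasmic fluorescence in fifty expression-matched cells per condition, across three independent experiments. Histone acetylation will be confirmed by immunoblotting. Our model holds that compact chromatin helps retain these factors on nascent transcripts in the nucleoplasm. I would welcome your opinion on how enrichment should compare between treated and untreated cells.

Splicing factors exchange rapidly between speckles and nucleoplasmic binding sites, including nascent transcripts. If compact chromatin helps retain them on those transcripts, relaxation should release some to collect in speckles. The dose, 200 ng/ml or roughly 0.66 µM, should produce strong histone hyperacetylation within six hours.

One alternative is that trichostatin A suppresses transcription, since transcriptional inhibitors also drive these factors into speckles. To account for a shift across several factors, however, it would have to remove a substantial share of nascent RNA. The familiar large, rounded speckles follow a broad shutdown of RNA polymerase II. Six hours of trichostatin A instead raises some genes and lowers others while bulk transcription continues. A small contribution is possible, but it is unlikely to dominate. A short ethynyl uridine pulse, assessed outside nucleoli, would size it if needed.

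The drug can also boost expression from transfected plasmids, and additional tagged protein could alter partitioning. That could be large enough to matter in an unselected population, but comparing expression-matched cells at identical settings largely removes it, provided matching uses total nuclear fluorescence at the time of imaging.

On the stated model, treated cells should show a higher speckle-to-nucleoplasm ratio than untreated cells, and the design is suitable for detecting it. The likeliest pattern is a modest increase, varying among the six factors and clearest for those that depend most on recruitment to nascent RNA. Together with confirmed histone acetylation, that would support a role for chromatin state in their distribution, although retention on transcripts would remain an inference until binding is measured directly.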